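A mouse researcher would reasonably trust a cheek tumor measurement that repeats well. I've been reading why that fails: calipers enclose normal muscle too, and can consistently assign volume to an almost absent tumor. Precision doesn't reveal how much of a total is the target.

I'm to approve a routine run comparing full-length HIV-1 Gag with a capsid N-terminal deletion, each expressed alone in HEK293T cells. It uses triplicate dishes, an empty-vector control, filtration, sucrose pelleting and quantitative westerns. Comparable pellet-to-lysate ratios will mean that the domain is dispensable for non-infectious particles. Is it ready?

This plan also assigns a whole reading to one structure, and anything measured along with it will exaggerate its amount. The pellet is my caliper span, with membrane-borne Gag aggregates probably standing in for muscle. Empty vector makes no Gag, so it can't expose them. I could certify assembly where there is none.

It needs one addition, because this mutant can pellet strongly without forming recognizable particles. I'll have the producer cells fixed at about 48 hours for thin-section electron microscopy, across independent transfections. Full-length should provide reference shells near 100 nm, and the mutant must show spherical buds and free particles to pass. If its sections contradict its band, we'll image the pellet before making any claim about the domain.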